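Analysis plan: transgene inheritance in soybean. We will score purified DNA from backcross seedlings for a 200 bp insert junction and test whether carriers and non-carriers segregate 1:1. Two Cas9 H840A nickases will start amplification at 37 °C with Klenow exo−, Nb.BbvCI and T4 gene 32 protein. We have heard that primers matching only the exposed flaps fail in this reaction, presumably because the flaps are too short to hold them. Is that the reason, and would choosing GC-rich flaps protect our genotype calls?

Such primers do fail. Exponential amplification depends on each primer's 3′ overhang, the part that continues past the flap into the duplex between the Cas9 sites. Overhangs with their own predicted melting temperature (Tm) above 50 °C support it, and weaker or absent ones do not. A GC-rich flap is no substitute, and carriers would be scored as non-carriers.

The cause is less certain than the effect. Klenow probably stops at the opposite Cas9, leaving first-round strands that can pair only with the other primer's overhang. Alternatively, the extra length may help a primer bind and start copying at its own site, which is closer to our assumption. Both explanations lead to the same procedure.

1. Build each primer from a 5′ tail carrying the Nb.BbvCI site, a flap-binding segment with a Tm of roughly 40–56 °C, and the overhang.
2. Calculate the Tm of each overhang alone, and add bases until it exceeds 50 °C. Expect to need about 15–25, depending on GC content. Both primers must pass before we order either.
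3. Preincubate the DNA with guide-loaded Cas9 for 15 minutes. Amplify for 90 minutes at 37 °C with 50 nM of each primer and 8 µM gene 32 protein.
4. Include a known carrier, a known non-carrier, a no-Cas9 control and a no-template control in every batch.
5. Add biotin- and Cy5-labeled peptide nucleic acid probes against the amplicon's middle, at about 100 nM each. Read fluorescence after magnetic pull-down, so that short non-specific products are not mistaken for the junction.
6. Accept batches in which the known carrier is the only positive control tube, and repeat the others. Call seedlings carriers when their signal clearly exceeds the negative controls.

Finally, apply a two-sided exact binomial test against a carrier fraction of one half. If p is below 0.05, report a departure from 1:1. Otherwise, report the counts as consistent with a single insertion locus.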